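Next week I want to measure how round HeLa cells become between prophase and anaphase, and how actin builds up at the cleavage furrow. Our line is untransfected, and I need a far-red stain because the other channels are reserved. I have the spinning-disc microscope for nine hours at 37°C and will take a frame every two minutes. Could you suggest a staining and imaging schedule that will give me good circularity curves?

Order SiR-XActin, and check the name carefully, because SiR-actin is a different compound that can distort your curves. It binds far more tightly, shows furrows poorly and can cause blebs and aggregates in HeLa cells even at 100 nM over six hours. With verapamil, blebbing can start within an hour. Blebs should lower circularity, which is 4π × area / perimeter². By arithmetic alone, 10% more perimeter at the same area costs about 17%.

Two hours before your slot, add 1 µM SiR-XActin to the medium and return the dish to 37°C. Leave out verapamil. Move it to the microscope unwashed, and put probe in any medium you exchange.

Do an eleven-hour rehearsal first, as the evidence is from the developers and the circularity bias has not been measured. Drop to 0.5 µM if that still outlines most cells. Compare transmitted-light shapes with a solvent-only dish, and check for aggregates and thick fibres. Brief polar blebs in anaphase are normal, but blebbing throughout rounding is suspect even when cells divide on time.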